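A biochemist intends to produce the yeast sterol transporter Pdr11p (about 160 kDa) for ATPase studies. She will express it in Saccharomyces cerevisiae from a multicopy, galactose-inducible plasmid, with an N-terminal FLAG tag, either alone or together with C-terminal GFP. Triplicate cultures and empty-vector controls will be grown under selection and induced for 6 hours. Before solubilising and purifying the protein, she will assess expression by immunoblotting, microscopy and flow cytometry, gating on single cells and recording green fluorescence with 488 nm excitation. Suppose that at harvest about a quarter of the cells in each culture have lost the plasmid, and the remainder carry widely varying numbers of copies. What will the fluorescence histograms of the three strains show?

Green fluorescence in each cell is the sum of autofluorescence and any mature GFP. The FLAG tag is not fluorescent, so plasmid loss and copy number can register directly only in the strain carrying the GFP fusion. There, more copies will generally give more protein, although limited Gal4 and folding capacity will flatten the relationship at the top. Selection does not remove plasmid-free cells from the sample, since they arise continually and persist after they stop dividing.

One concern is that the tags could disturb Pdr11p folding or targeting. To change the histograms qualitatively, this would have to prevent GFP maturation or destroy nearly all the fluorophore. That is unlikely, because terminal GFP fusions of yeast ABC transporters commonly fluoresce, and the cytometer counts GFP in the endoplasmic reticulum as well as at the plasma membrane. The planned blot and microscopy will reveal cleavage or mislocalisation, while activity is a matter for the later ATPase assays.

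The dark fraction also need not equal the plasmid-free fraction exactly. Cells that lost the plasmid during induction may inherit some fusion protein, whereas cells with few copies or slow induction may remain near background. Six hours in galactose allows only about one or two divisions, so most plasmid-free cells will never have expressed the fusion. These effects should blur the boundary and shift the proportions without removing the two populations.

The empty-vector and FLAG-only strains should each show a single low autofluorescence peak, nearly superimposed. The FLAG and GFP strain should show two populations on a logarithmic axis: a peak overlapping the controls, holding roughly a quarter of the cells or somewhat more, and a broad brighter population spanning roughly one to two decades. Dim expressers may fill the valley between them. That pattern is expected from this plasmid, and the FLAG-only culture will be similarly heterogeneous even though its histogram cannot show it.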